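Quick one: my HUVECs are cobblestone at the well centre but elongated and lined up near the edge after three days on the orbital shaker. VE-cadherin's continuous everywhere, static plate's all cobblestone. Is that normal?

Yes, that's the expected pattern on an orbital shaker. The wave travelling around the well gives the edge higher, more directional shear, so those cells elongate and align. The centre sees lower, multidirectional shear and stays cobblestone. Continuous VE-cadherin and a cobblestone static plate fit a healthy monolayer responding to flow, so carry on.

A few things will help when you collect:

- Sample the centre and edge separately, because a whole-well lysate mixes two flow conditions and is weighted towards the larger outer area. A printed ring template under the plate helps you scrape the same zones each time, leaving out the transition.
- Pool centres from two or three wells if RNA yield is low.
- Image at fixed distances from the centre, and use the same positions in the static plate.
- Keep medium volume, speed, orbit diameter and well size constant between runs, since all four change the shear.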